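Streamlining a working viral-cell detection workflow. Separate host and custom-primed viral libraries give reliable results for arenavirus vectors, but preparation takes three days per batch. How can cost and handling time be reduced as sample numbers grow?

You may not need the viral library. Standard 10x 5′ oligo-dT priming captures LCMV and Pichinde vector RNA despite the missing poly(A). Realign existing host libraries with NP, GP, L, Z and the transgene added, ideally at 30,000 or more reads per cell. Relative sensitivity is uncertain, especially for 3′ kits, non-replicating vectors or in vivo samples, so compare with your current calls. If they agree, and hold without viral primers in the RT, drop that library.

Next, multiplex four to eight hashtagged samples per lane, spread conditions across pools, and include a mock to measure ambient viral RNA. Pooling reduces cells per sample, so enrich first if positives are rare.

Freeze amplified cDNA and prepare larger batches, using multichannel pipettes or automated bead cleanups. If you keep both libraries, prepare them in parallel and sequence together under separate indexes, downsampling to find how few viral reads you need.

For much larger numbers, consider 10x Flex with custom viral probes, which allows fixation and batching but loses sequence information. If you only need the percentage infected, NP flow cytometry is far cheaper. Check any change on one split sample first.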